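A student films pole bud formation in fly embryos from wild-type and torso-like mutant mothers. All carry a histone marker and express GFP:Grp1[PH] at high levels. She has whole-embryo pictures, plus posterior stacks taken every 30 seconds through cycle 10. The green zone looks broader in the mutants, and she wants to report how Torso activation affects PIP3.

**Does the broader zone establish that mutants have more PIP3?**

No. Highly expressed sensor can persist and expand at the poles without Torso signaling. It might bind other lipids when PIP3 runs low, although this remains unproven.

**What should she measure?**

She should divide each bud's mean membrane fluorescence by its mean cytoplasmic fluorescence, excluding the nucleus, then average buds per embryo in every frame.

**When should she compare genotypes?**

She should plot mitosis-aligned curves and test at cycle 10 metaphase, chosen beforehand. A couple of minutes earlier, a decrease may be undetectable.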